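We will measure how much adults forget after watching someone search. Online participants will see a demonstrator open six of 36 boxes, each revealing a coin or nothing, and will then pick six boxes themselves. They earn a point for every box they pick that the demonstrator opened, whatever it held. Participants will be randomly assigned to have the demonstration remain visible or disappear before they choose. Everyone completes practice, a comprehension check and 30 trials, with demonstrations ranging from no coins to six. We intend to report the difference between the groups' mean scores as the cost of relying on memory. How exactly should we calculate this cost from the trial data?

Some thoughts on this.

I would first check that points reflect what you want people to remember. If coins earned the reward, someone could remember an empty box perfectly and sensibly avoid it. Here every opened box earns a point, and people choose six boxes after seeing six opened, so the best strategy in both groups is to reproduce the whole demonstration. That holds even on trials with no coins.

Some people may still chase coins or click carelessly, but practice and the comprehension check should limit this, and the visible group measures how much is lost without any memory demand. Coins may also be more memorable than empty boxes, which is part of the effect, provided both groups get the same mix of demonstrations. Guessing yields one point on average, since each of six picks has a one in six chance. That sets the floor of the scale and needs no correction for a cost expressed in points.

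The remaining issue is that a person's 30 trials are not independent, so participants should be your unit of analysis. With that, I am confident that your planned difference is appropriate.

Score each trial from zero to six as the number of chosen boxes that the demonstrator opened, regardless of contents. Average all 30 trials for each participant, then average those participant means within each group. Subtract the disappearing group's mean from the visible group's mean, using the observed visible score even if it is below six. Report that difference with a 95% Welch confidence interval calculated from the participant means. It is the cost of relying on memory, in correct boxes lost per trial.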